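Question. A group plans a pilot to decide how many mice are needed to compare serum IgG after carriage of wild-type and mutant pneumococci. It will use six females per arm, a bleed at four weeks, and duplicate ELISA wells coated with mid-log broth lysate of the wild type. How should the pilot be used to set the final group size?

Model answer. The calculation inherits whatever the assay misses, and this assay presents bacteria in a different growth state from the one that induces the response. When the state changes, so do the available targets, and a real effect can shrink on measurement.

Carried pneumococci live in biofilms, and broth cells probably lack enough of some of their antigens. The pilot could therefore suggest an enormous experiment, or that none is worth doing.

Carriage sera react more strongly with biofilm lysate if the coating strain is a good former, and broth lysate can conceal group differences. Check the wild type with crystal violet, then run the pilot sera on both its 24-hour biofilm lysate and its broth lysate, each at 2 µg/mL. Estimate the variance on each, size the groups for the smallest worthwhile difference on biofilm lysate, and retain both coatings in the final experiment.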